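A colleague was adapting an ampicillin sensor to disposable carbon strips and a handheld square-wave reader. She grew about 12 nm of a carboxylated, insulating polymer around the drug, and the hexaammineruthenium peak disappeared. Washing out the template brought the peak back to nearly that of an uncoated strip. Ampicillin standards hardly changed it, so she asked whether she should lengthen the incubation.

Change the probe first. Binding shows up only if the washed film still hinders the probe, and hers barely hinders hexaammineruthenium. The earlier blocking is no guide, because extraction thins and opens the coating. She should try 10 mM ferricyanide at pH 7.4, accepting its smaller signal on an anionic film. On fresh strips, she should confirm that the washed peak, I₀, is measurable but clearly below bare. She can then incubate, read I, and compare (I₀ − I)/I₀ with non-imprinted strips. Evidence across polymers is thin, so that margin should decide.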